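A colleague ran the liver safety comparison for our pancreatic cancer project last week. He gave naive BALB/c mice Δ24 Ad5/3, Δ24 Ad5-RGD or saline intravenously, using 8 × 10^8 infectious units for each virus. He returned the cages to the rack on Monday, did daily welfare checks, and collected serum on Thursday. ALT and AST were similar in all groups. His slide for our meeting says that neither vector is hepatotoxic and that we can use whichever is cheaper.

The data support only the statement that transaminases were not raised at 72 hours. Capsid-associated Kupffer cell death begins soon after injection, and both the enzymes and the cell numbers can be back to normal by Thursday. These vectors could have differed sharply on Monday night.

He should repeat the comparison with two bleeds from every group, saline included. Dosing at 8 p.m. allows a 12-hour sample at 8 a.m., followed by another at 48–72 hours. The second remains necessary because viral gene expression in the liver can bring serious delayed injury.

At each time, he should analyze ALT, AST and LDH by one-way ANOVA with Tukey's test. He should also record particle doses, watch for transient prostration 10–30 minutes after dosing, and track weights with humane endpoints in place.

An early-only rise is plausible in this strain, but it rests on limited evidence and other labs do see late damage. A short pilot spanning 6 to 72 hours would show what applies here. Until then, the slide should make no safety claim.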